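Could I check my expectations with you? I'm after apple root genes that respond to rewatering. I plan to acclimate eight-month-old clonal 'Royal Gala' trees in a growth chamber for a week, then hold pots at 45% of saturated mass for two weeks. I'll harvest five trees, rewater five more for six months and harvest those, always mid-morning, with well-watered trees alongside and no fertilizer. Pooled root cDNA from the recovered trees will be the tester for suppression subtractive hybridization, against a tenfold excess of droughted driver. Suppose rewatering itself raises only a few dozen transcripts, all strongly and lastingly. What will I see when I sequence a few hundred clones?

Let's start with what the subtraction responds to. It enriches any cDNA that is substantially more abundant in the tester than in the driver, whatever the cause. So we put our two samples side by side. The driver comes from droughted trees about nine months old. The tester comes from trees about fifteen months old, which have spent six more months in pots and in a chamber, without fertilizer.

Could that gap compete with rewatering? It would only need to raise a few dozen transcripts strongly to rival our targets. Six months is two-thirds of these trees' age at the first harvest. Their roots will have become woodier and more crowded, the proportion of young tips will have shifted, and nitrogen and phosphate will probably be running short. As a rough estimate, we should expect hundreds of transcripts or more to differ. Mid-morning harvesting takes care of the daily rhythm, but none of this.

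Now suppose rewatering did nothing lasting at all. We would still get a rich, convincing library, and the well-watered trees would not warn us, because their cDNA never enters the subtraction. Nor can we count on strong induction to make our targets stand out. The method partly equalises abundances, and nutrient starvation produces very strong induction too. The tenfold driver excess cannot remove transcripts that the driver largely lacks.

So we should expect a diverse set of clones dominated by age and prolonged pot culture, plausibly including nutrient transporters, cell wall, storage and defence genes, plus the usual abundant carryover. Some true rewatering genes will probably be there, as a minority that we cannot recognise from sequence. To find them, we should stagger the drought so that rewatered and still-droughted trees are harvested together, within days of rewatering. If lasting changes are the aim, we should feed all the trees, subtract recovered against same-age well-watered roots, and check candidates by qPCR across all groups, including the droughted trees.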